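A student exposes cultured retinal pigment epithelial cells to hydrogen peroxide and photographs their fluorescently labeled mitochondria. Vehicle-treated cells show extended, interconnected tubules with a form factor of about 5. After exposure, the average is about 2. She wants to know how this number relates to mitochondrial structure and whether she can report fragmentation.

A thin tubule of length L and width w has a perimeter near 2L and an area near Lw. Its form factor, perimeter²/(4π × area), is therefore roughly L/(πw). Shortening it at constant width lowers the score.

This reasoning fails when mitochondria begin as round dots near the minimum of 1, where budding can raise the score and size must be measured separately. Her controls are extended tubules, so the usual interpretation holds. After confirming the decrease across independent cultures, she can report fragmentation.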